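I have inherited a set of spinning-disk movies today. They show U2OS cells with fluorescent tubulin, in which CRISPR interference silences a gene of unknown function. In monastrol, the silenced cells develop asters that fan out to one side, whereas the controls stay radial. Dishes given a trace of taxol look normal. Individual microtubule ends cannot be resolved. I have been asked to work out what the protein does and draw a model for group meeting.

My instinct is to draw an inhibitory arrow, but losing an assembly factor could produce these same movies, rescue included. Filming the shape only tells me that dynamics are involved.

To choose the arrow, I need regrowth data. I will ice both lines for an hour, rewarm them, and measure prometaphase spindle volume from z-stacks, starting at zero to catch remnants. Sluggish rebuilding would suggest a promoter.

I also need pure protein. I will try 1 µM with 1 mM GTP and 2.5–5 µM tubulin at 37 °C, where buffer and BSA give nothing, watching 340 nm absorbance and checking for filaments. Detecting inhibition will need enough tubulin for controls to assemble. For cold protection, I will polymerise 12 µM tubulin, taxol-free, with 0–5 µM protein for an hour, chill for 30 minutes, spin cold and compare pelleted fractions.

The arrow goes in once cells and biochemistry agree. Speed claims must await mitotic EB3 tracks. Evidence for this ambiguity is slim and labs differ, so I must test it here.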